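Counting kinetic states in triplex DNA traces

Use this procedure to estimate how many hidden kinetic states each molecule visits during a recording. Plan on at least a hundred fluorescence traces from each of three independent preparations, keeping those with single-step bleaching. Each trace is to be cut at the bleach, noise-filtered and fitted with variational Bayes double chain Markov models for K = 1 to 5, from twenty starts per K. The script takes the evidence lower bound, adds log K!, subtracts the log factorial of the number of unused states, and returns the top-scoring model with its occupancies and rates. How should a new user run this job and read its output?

The straightforward reading is that the number of occupied states in the winning model estimates how many kinetic states the molecule visited. Cut and filter all traces with the same settings, run the twenty starts at each K, and check that the best starts converge to similar bounds. Save the scores, occupancies and rates.

Because the score differs from the bare evidence lower bound, you might wonder whether it manufactures states. The added terms account for label symmetry. Relabelling states gives equivalent solutions, but a variational fit covers only one of them. There are K! labellings, and swapping unused states produces nothing new, so their permutations are divided out. That is exactly what the script does. The adjustment is also small, reaching at most ln 120, or about 4.8, and differing by no more than about 1.6 between neighbouring fully occupied models. It can tip a near tie, which was ambiguous anyway, but will not overturn a strongly supported fit.

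Use the score as supplied. Count occupied states, so that a K = 4 winner with one unused state is recorded as three. Read occupancies as the fraction of the recording spent in each hidden state, and the rates as the kinetics within each state and the switching between them. Plot the distribution of counts for each of the three preparations, and report it as the number of kinetic states resolved per molecule before bleaching.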